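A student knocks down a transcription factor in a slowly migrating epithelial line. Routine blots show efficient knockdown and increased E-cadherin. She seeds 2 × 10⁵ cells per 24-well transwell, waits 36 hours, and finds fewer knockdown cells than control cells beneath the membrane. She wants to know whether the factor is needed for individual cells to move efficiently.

Cells crowded on a membrane can hold one another on top, so transwell counts may reflect adhesion as well as motility.

**1. Why is her result inconclusive?**

Extra E-cadherin may make the knockdown stickier. A full membrane and a long wait encourage aggregation, which could lower its count even if its isolated cells move faster.

**2. How should she repeat the experiment?**

She should seed about 2 × 10⁴ cells and stop early, with 2 × 10⁵ run in parallel. She can pilot both lines at 4, 8 and 16 hours, within one doubling time, and check the tops before swabbing. The right endpoint is the earliest countable one with mostly single cells in both sparse groups. Scarce migrants call first for whole-membrane counts and additional inserts.

**3. What if knockdown ÷ control is below one when dense but above one when sparse, at the same time point?**

She should report both ratios, with the sparse one indicating greater individual motility. Adhesion would be a likely but unproven cause. Such flips are not universal, which is why she must test both densities.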